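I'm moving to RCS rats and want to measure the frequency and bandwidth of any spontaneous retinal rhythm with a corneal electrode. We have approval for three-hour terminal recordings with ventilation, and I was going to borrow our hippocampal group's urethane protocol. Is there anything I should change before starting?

Switch to ketamine/xylazine at veterinarian-approved rat doses, with scheduled supplements and no benzodiazepines. Urethane can reshape the very peak you want to measure. In rd1 mice it gives about 7-8 Hz with a width near 1 Hz. Ketamine/xylazine gives 10-15 Hz, matching isolated retina, with a width near 5 Hz, even in paralysed, ventilated animals. The sharper spectrum is therefore misleading. This evidence is slim and comes from mice, so don't assume those numbers for rats. Check your frequency against isolated RCS retina, and never pool different anaesthetics.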